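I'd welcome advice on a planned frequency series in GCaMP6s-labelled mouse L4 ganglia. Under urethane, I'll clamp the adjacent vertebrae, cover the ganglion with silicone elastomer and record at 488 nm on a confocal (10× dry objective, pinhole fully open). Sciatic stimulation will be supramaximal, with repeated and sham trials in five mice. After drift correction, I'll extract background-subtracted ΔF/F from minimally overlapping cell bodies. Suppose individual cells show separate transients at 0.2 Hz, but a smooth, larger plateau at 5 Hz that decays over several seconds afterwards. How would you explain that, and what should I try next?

GCaMP6s reports calcium entry far more slowly than a neuron fires. A spike lasts milliseconds, but calcium clearance and the indicator's slow unbinding stretch its signal over roughly one to several seconds in a sensory cell body.

At 0.2 Hz, there are five seconds between pulses, so each transient largely decays before the next. At 5 Hz, there are only 200 ms, so the signals accumulate until calcium entry balances removal or the indicator approaches saturation. Your plateau is therefore ordinary temporal summation, and its tail reflects calcium clearance and unbinding, with no need to invoke continued firing. Movement from muscle twitches would fit poorly, since it should stop promptly with the stimulus.

Next, try 0.5, 1 and 2 Hz in the same cells, in shuffled order, with full recovery between trains. Image as fast as your signal allows, ideally at 10 frames per second or more. You should see separate peaks become ripples on a raised baseline and then fuse, giving the highest rate at which you can resolve individual responses.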